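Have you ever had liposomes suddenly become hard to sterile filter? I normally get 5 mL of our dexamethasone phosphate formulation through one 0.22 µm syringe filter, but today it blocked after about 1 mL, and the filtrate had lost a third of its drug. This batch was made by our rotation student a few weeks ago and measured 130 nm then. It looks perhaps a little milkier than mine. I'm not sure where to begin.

My best bet is that the liposomes have aggregated or fused in storage. That would explain the milkiness, blockage and drug loss, as the filter retains drug-filled vesicles. Begin by rerunning DLS on unfiltered material beside your own batch. A larger size, a PDI above about 0.2 or a micron peak would support it.

Ask the student about storage and buffer. Accidental freezing encourages fusion, while calcium or magnesium can aggregate anionic liposomes and precipitate dexamethasone phosphate. Check the original DLS report too, since 130 nm can hide a coarse tail from incomplete extrusion.

Microbial growth comes next in a batch kept unsterilised for weeks. Check the pH, look under phase contrast and discard it if you see organisms. If everything looks normal, compare lipid concentrations and filter types, and try your own batch through the same filter lot.

Assay drug and lipid before and after filtration. Similar losses mean vesicles were retained, whereas losing mainly drug suggests precipitate or membrane binding. Allow for hold-up and dilution, which matter in only 1 mL.

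If it is clean but oversized, re-extrude through 100 nm above the lipid transition temperature, remove free drug, filter through PES and reassay. For important experiments, I would remake it and filter the same day.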